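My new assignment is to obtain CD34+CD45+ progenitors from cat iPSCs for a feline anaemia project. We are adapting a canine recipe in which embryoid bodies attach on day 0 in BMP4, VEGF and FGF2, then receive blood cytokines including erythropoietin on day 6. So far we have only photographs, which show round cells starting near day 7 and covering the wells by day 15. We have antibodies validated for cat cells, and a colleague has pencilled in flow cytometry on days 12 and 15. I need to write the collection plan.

I am worried that both dates could be too late. With this recipe in dog cells, double-positive progenitors show up around days 6–7, as the first round cells detach, and can be gone by day 9. Floating cells keep accumulating afterwards but become mainly erythroid. If cat cells behave similarly, we would see two negative stains and wrongly blame the differentiation. The dog timing rests on one protocol and apparently one line, so I can use it only to decide where to look.

1. I will count attachment as day 0 and aggregation as day −1, and set up separate wells for each sampling day.
2. I will stain for CD34, CD45 and viability every day from day 5 to day 9, continuing if the population has not yet declined. This matters most, because sampling every third day could skip the whole window.
3. I will return the floating cells at the day 6 medium change, as a precaution against discarding the first progenitors.
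4. I will analyse floating and gently dissociated adherent cells separately, since I do not know which holds more. For each, yield is viable cells per well multiplied by the double-positive fraction.
5. I will harvest on the day of highest yield, which I provisionally expect about a day after round cells appear. If I get only one sorting slot, I will stagger platings to cover that day and one day either side.
6. I will pool both fractions unless the pilot argues against it, and sort live, single, double-positive cells. CD34 alone would admit endothelial-like cells, and CD45 alone would admit more mature blood cells.
7. I will make up any shortfall with extra wells, keeping the harvest day fixed.
8. I will score methylcellulose colonies after 14 days. Mostly small erythroid colonies would suggest primitive-like progenitors, and the markers alone will not justify calling them stem cells.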